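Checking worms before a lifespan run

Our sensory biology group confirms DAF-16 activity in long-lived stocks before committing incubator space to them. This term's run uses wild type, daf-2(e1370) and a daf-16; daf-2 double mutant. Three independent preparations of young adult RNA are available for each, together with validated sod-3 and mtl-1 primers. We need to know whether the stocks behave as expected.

1. Read the genotype. Cilia mutants such as daf-10 can need DAF-16 without inducing these reporters, and require repressed targets too. These are daf-2 stocks, so the usual pair is suitable.
2. Measure both genes alongside several reference genes, which correct for RNA input.
3. Calculate −ΔΔCt against wild type to obtain log2 fold changes.
4. Proceed if both rise in daf-2 and that rise is largely lost in the double mutant, because this ties induction to DAF-16.
5. Otherwise, check the assay and stocks, since induction is expected here.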